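Why can picking more bacterial colonies fail to complete a DNA library? A pool that starts balanced can emerge from cloning with many designs depleted, for reasons unresolved. Extra picks mostly return the common ones. Whenever recovery varies among sequences, a sampling budget needs measured yields.

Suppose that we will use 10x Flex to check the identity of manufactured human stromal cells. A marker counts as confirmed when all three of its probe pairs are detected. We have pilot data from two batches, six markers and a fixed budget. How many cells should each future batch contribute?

The probes correspond to the designs, and cells to the colonies picked. Dividing a marker's total by three would overstate its weakest probe, so we would budget too few cells and might reject sound batches. Unlike missing designs, however, weak probes needn't be replaced, because their partners report the same gene.

In Flex, one probe can provide nearly a whole gene's count while another yields over a hundred times less. Before fixing cell numbers, calculate every probe's mean across the pilot's real cells, with zeros included. Consider dropping those below 20% of their marker's best and averaging the remainder for expression values. Verify that the retained probes mark the right cells, rewrite the confirmation rule around them, and size the sample from their measured detection rates.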